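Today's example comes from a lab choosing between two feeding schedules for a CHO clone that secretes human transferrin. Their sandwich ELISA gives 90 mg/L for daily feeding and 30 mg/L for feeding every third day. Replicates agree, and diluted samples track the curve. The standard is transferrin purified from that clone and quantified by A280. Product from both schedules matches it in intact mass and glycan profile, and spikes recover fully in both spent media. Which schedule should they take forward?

Ordinarily you would read everything from one curve and pick the higher number. That habit has a weakness when the samples contain different variants of a protein. An antibody pair can report one variant severalfold too low even though each antibody alone binds both well, possibly because being captured alters the site the detector needs. Neat dilutions would not warn you, since a constant factor survives dilution. You would need a purified standard for each variant.

Now look at what is in these wells. One clone made both samples and the standard. The sequence is the same, and the mass and glycan data give no sign that feeding changed the molecule. Whatever capture does to this transferrin, it does equally to the calibrator, so the effect cancels. The spikes also show that neither medium is distorting the signal.

So use the single curve. Interpolate each well, multiply by its dilution factor, and compare across replicate cultures. Daily feeding gives about three times the titre, and on that measure it is the schedule to take forward.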